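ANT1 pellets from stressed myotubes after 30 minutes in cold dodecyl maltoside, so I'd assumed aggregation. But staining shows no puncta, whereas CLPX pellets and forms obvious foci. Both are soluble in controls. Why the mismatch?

The two may be pelleting for different reasons. CLPX looks like a real aggregate, but ANT1 is an abundant inner membrane protein, so pelleting after mild detergent alone is weaker evidence. I'd consider these in order:

1. Stress may have made ANT1 harder to extract. Split control and stressed lysates and sonicate half in the detergent before spinning, starting with eight 5-second pulses on ice. This can release membrane proteins while resistant aggregates stay put, so CLPX should still pellet. If ANT1 does too, aggregation is more likely. If it's released, it was poorly extracted or loosely aggregated. You can also re-extract the pellet in fresh 1 to 2% dodecyl maltoside with thorough mixing, keeping it cold because ANT1 is unstable in detergent. If that releases it, use more detergent per milligram of protein.
2. ANT1 may aggregate after lysis, as detergent strips its stabilizing cardiolipin and stressed protein gives way first. Compare 5, 30 and 60 minute extractions. If the pellet grows with time, shorten the lysis or try stabilizing ANT1 with about 10 µM carboxyatractyloside.
3. The aggregates may be real but invisible, because they are too small to resolve or bury the epitope. Try an antibody against another region, or weakly expressed tagged ANT1, ideally with super-resolution imaging.

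The quickest first check is to reprobe your blots for other inner membrane proteins, such as TIM23 and COX4. If they shift too, a general extraction problem is likely, but do the sonication test either way. For new samples, avoid boiling, which itself aggregates ANT1.

If it remains ambiguous, float the unsonicated pellet through a density gradient, where membrane-associated ANT1 should rise. Until then, describe it as reduced detergent solubility, noting whether sonication releases it.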